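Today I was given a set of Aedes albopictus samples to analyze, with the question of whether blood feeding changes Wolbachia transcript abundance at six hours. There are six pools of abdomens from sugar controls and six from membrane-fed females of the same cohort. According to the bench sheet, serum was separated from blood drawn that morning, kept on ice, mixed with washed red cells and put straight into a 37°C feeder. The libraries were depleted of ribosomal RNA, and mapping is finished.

I will compare fed with sugar directly, using Wolbachia reads per million host-mapped reads and treating each pool as a replicate. Meal preparation would worry me if the serum had been heat-inactivated, typically at 56°C for 30 minutes, because that disables blood components and can hide a symbiont response. This serum went from a fresh draw to ice to body temperature, so the fed group already is the unheated group. No extra feeding is needed. I will report the fold change and its confidence interval as the six-hour response to this blood meal.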